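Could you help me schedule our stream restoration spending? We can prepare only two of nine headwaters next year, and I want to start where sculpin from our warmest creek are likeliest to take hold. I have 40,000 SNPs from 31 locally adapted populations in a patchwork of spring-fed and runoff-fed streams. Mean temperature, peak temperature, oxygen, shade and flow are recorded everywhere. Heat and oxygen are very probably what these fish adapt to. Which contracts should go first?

Your allele frequencies arose under selection in streams where heat, shade and oxygen vary together. A joint model of 31 populations apportions those effects noisily, which can harm rankings more than counting shared effects twice.

Instead, fit five latent factor mixed models, each with one standardized variable. Assemble their effect sizes into B, with L SNP rows and five columns. Score each headwater by its geometric offset, dᵀBᵀBd/L, where d is its identically scaled difference from your creek. Fund the lowest two. Field validation is lacking, so before signing, check that they survive dropping each population.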